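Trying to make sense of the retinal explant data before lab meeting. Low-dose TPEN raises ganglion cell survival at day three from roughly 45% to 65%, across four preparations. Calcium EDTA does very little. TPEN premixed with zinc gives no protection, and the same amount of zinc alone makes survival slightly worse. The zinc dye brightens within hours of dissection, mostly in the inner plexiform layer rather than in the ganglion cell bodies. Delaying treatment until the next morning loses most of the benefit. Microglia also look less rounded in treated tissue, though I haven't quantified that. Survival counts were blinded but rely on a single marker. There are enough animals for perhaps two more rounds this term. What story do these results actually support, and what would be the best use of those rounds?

Your results support an early, metal-dependent contribution to ganglion cell loss, but don't separate zinc from copper. With oxygen present, TPEN can strip tightly bound Cu(I) by trapping it as Cu(II), and premixed zinc blocks that too. The dye points to zinc in amacrine terminals, but doesn't establish source or cause. Calcium EDTA's weak effect suggests an intracellular pool, although it also binds zinc slowly. The microglia may simply reflect healthier tissue.

I'd use round one to compare vehicle, TPEN, PSP-2 (a cell-permeant Cu(I) chelator) and copper-loaded PSP-2, splitting each retina across conditions after a viability pilot. Pair RBPMS with Brn3a and a death stain, since preserved marker expression can mimic survival. Protection by PSP-2 that disappears with loading would implicate copper without excluding zinc.

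If only TPEN protects, check copper depletion by ICP-MS and add ZX1 (a fast extracellular chelator, around 100 µM) to round two to test released zinc. If survival holds up, use that round to compare treatment for only the first six hours with continuous treatment, counting at day five to test durability. Meanwhile, score microglia blind in existing images.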